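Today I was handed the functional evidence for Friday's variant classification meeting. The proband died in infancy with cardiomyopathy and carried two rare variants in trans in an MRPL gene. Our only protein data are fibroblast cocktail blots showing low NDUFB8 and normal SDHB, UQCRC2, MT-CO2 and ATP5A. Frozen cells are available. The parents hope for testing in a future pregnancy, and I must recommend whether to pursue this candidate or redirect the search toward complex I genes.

My recommendation depends on whether complex IV is really spared, and I do not know that yet. MT-CO2 is made by mitoribosomes, but it can stay normal in fibroblasts with complex IV deficiency, even in fatal mitoribosomal disease. Scoring that band against the variants could discard the true diagnosis. Nobody knows how often this happens, so I need to test these cells.

I will request respiratory chain enzyme activities and a COX4 blot on a separate membrane, normalized to total protein. Complex IV activity below our reference range would establish deficiency, and reproducibly low COX4 would show reduced abundance. Together with the complex I loss, either would fit the candidate.

To link the deficits to the gene, I will have patient and control cells transduced with wild-type cDNA or control vector, then calculate patient/control ratios within each vector. Only the cDNA should improve them, and MT-CO2 need not move.

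On Friday I will recommend keeping the candidate, recording complex IV as undetermined and assigning no benign weight to the blot.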